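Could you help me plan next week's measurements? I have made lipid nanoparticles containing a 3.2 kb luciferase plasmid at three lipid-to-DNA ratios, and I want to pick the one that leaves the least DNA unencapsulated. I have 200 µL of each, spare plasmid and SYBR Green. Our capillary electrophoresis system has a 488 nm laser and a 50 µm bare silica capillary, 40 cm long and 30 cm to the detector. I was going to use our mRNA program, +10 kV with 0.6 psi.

Coat the capillary to suppress electroosmotic flow and switch to −10 kV, keeping 0.6 psi forward. Your mRNA program would superimpose free plasmid on the stained particles, so your ranking could be meaningless.

Use a one-minute dynamic neutral coating rinse in place of NaOH, then load 25 mM Tris, pH 8.0, with 1:10,000 dye. Stain samples with 10% by volume of 1:100 dye, inject at 1 psi for 10 seconds, and collect emission at 520 nm. Look for plasmid around 2–3 minutes and particles around 4–7.5.

These conditions are not broadly validated, so spike each formulation and check recovery and proportional growth of the earlier peak. Bear in mind that it could include DNA complexed with lipid outside the particles.

For totals, give unstained aliquots ten minutes in 10–50% propanol at room temperature, settling on a level where release levels off. Convert both measurements to dilution-corrected concentrations with matrix-matched standards, then rank by 100 × free / total. Please avoid ranking by area share, since your three formulations may shield their DNA differently.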